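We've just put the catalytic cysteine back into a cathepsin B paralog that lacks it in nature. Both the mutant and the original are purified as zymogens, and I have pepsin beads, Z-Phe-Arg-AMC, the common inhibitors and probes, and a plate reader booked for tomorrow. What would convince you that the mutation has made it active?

Most people would first demand complete inhibition by E-64. However, a repaired paralog keeps its other substitutions and may work despite resisting inhibitors and failing probe labeling. It may also consume itself rapidly.

Activate both proteins side by side, sampling during the first few minutes. Add pepstatin, remove the beads, and measure initial slopes straight away. I would be convinced by repeatable cleavage that rises with processing and mutant concentration, while the original and a pepsin-only mock stay at background. Verify by gel that the original was processed and survived.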